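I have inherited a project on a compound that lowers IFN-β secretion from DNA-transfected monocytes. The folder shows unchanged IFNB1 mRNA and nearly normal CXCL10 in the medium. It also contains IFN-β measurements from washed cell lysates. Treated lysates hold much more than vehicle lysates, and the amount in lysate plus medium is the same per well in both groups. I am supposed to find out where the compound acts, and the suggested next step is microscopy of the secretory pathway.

Less secreted interferon with unchanged mRNA makes me pause. In monocytes transfected with G-rich DNA, that combination can come from a global translational shutdown. CXCL10 can keep being made through it, so I would not accept that chemokine as evidence of normal protein synthesis. If the interferon protein were actually missing, I would measure translation globally and for each transcript.

But the protein is all accounted for. Lysate and medium add up to the vehicle total, which means the cells are making their IFN-β and holding on to it. A failure of synthesis would lower that total. I have no reason to book gradients, and the suggested trafficking work is the right next step.

I will fix vehicle and treated cells at matched times and stain IFN-β alongside endoplasmic reticulum and Golgi markers. Brefeldin A will be my positive control for retention, and unstimulated cells will show background staining. I will include the usual viability check, then wash out the compound to see whether the stored interferon reaches the medium.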